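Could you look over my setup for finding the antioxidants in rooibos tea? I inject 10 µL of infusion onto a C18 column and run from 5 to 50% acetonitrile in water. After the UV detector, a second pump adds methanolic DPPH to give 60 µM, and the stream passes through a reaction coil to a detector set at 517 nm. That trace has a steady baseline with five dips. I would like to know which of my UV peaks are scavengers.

Keep your DPPH at 60 µM and match the dips to the UV peaks in the usual way.

Much higher concentrations are needed when DPPH is mixed with a sample beforehand and injected into a water-rich reversed-phase gradient. The separation then reduces part of the radical, so one has to raise its concentration until the ratio of radical to reduced form stops climbing. Your reagent joins the flow after the column and never undergoes that separation. Going to millimolar levels would only raise the background absorbance and make small dips harder to see.

First, inject a known scavenger such as Trolox and measure the delay between the two detectors. Shift the 517 nm trace back by that delay. Next, run a solvent blank and disregard any dip that also appears there. Assign each remaining dip to the UV peak it lines up with, allowing for possible coelution. Those peaks contain your scavengers. A peak without a dip could still react slowly, because the coil allows only a short contact time.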